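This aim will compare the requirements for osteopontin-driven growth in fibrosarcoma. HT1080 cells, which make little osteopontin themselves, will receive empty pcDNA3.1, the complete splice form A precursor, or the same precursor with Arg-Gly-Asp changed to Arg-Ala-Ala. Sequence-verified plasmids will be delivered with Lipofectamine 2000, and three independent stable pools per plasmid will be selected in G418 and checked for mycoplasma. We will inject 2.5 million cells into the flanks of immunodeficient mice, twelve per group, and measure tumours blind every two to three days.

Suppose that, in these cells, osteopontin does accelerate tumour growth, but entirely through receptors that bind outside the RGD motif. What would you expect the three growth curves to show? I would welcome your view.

The wild-type and Arg-Ala-Ala curves should rise together, both faster than the empty-vector curve, with the gap widening as the tumours grow. The substitution removes RGD-dependent integrin binding but leaves the other receptor sites available, and on your premise these carry the whole effect.

Poor secretion of the mutant could mimic a need for RGD, but it would take a substantial shortfall, which is unlikely here. Osteopontin is largely disordered, so changing two residues has little fold to disrupt. Both constructs also share their promoter and signal peptide, and three independent pools average out integration effects. Matching acceleration would therefore show that RGD is dispensable for this growth advantage.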